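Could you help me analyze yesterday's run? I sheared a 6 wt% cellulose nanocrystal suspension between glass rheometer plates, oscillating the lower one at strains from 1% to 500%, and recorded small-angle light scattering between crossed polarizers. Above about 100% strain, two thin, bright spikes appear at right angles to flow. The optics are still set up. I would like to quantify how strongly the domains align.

First find out whether the spikes belong to the suspension. Glass or optics can produce them even between crossed polarizers, and larger strains bring new glass into the beam.

Unload the sample and, keeping beam position, polarizers, exposure and gain unchanged, take images at several lower-plate angles spanning your oscillation. A single blank can miss the responsible patch. If spikes appear, clean and remeasure, then exclude any still affected sectors from every frame before computing azimuthal profiles. Quantify alignment from the spikes only if every blank lacks them and they return reproducibly after cleaning and reloading.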